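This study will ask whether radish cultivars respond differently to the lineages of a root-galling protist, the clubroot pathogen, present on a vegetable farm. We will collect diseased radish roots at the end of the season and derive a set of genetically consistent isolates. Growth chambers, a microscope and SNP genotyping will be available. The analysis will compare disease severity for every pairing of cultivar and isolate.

Most laboratories would begin by placing one resting spore on each seedling. That approach can fail in the majority of plants, and its products still need a purity test. Our first candidate will be the full spore content of one washed host cell. For Alberta strains in fresh, chamber-grown canola galls, this establishes in around nine of ten attempts and usually leaves about 1% mixed SNP calls or fewer, even from highly mixed parents. Each cell is probably dominated by one genotype. Radish galls may behave similarly.

Source material. We will propagate the farm samples on susceptible radish in a chamber and harvest mature, undecayed galls at about five weeks. We will retain parental DNA and select a gall carrying both alleles at a minimum of two markers.

Preparation. Our starting digest will be chopped gall in 4 mL of protoplast buffer with 1% cellulase and 0.5% pectolyase, held in darkness for 90 minutes at 22–23°C and 40 rpm. Intact spore-filled cells will be picked individually under the microscope and moved through successive water drops until no external spores can be seen. Each will be vortexed slowly for 12 minutes with 40 small beads in 100 µL of water.

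Comparison. Before scaling up, we will assign about ten pots each to one cell, one spore, or bulk spores equal in number to a cell's contents. Every pot will hold three susceptible seedlings aged six days. Five weeks later, we will record the proportion of pots infected and the proportion of isolates showing one allele at each selected marker.

Confirmation. Candidates will be sequenced from purified spores at about 40×, with mixed calls retained. Passing requires that these make up no more than about 1% of called SNPs.

Decision. Diluted bulk spores may suffice where they match cells for establishment and purity. Otherwise, we will expand whichever remaining method gives more passing isolates per pot. Because one gall can yield different races, several passing isolates will enter the cultivar analysis.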